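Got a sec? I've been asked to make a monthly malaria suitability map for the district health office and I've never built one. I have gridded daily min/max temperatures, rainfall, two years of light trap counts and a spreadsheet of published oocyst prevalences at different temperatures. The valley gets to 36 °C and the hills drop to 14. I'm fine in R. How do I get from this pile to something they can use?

I'd make twelve maps of temperature suitability, masked by rainfall and checked against your traps. Use a published transmission curve, such as Mordecai and colleagues' 2013 model, which peaks near 25 °C and reaches zero around 16 and 34 °C. Keep the oocyst spreadsheet as a cross-check, since it omits mosquito survival and time to infectiousness. It can also overstate infectiousness in your valley, because above about 28 °C, established P. falciparum infections in An. gambiae increasingly fail to reach the salivary glands. This is uncertain under fluctuating field temperatures, so flag months averaging above 28 °C and check them against local sporozoite rates if available.

In terra, first downscale temperature by elevation if the grid is coarse, using about 6 °C per kilometre. Reconstruct hourly values from the daily minima and maxima (chillR does this), apply the curve, then average by month on a 0 to 1 scale. Averaging temperatures first would hide your hot afternoons and cold nights.

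For rainfall, start with about 80 mm a month, and exempt places with irrigation or permanent water. Tune the threshold and a lag of zero to two months on one year of trap counts, then test on the other. If traps are plentiful and span both valley and hills, a negative binomial GAM in mgcv is a better abundance layer.

Give the office low, medium and high classes by health catchment, with a one-page seasonal calendar, and flag areas far from any trap. Label it climate suitability, and compare it with their clinic cases before release, expecting those to lag by a month or two.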